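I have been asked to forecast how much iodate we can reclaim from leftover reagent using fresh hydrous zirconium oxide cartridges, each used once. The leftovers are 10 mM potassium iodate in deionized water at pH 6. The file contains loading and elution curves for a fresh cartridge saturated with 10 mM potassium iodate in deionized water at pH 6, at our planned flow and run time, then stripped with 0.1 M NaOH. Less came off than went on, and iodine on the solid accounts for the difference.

A stripping recovery belongs to the conditions under which the oxide was loaded. Concentrated pure iodate tends to leave a tenth to a fifth of the load behind, whereas more dilute feed containing sulfate usually strips almost completely. Sulfate may block the sites that hold iodate irreversibly, although that explanation is unproven. If I were forecasting for dilute, sulfate-bearing water, this file would probably make me too pessimistic.

Our leftovers, however, are the same solution as the test feed. The concentration, pH and contact time match, neither contains sulfate, and every cartridge starts fresh. I can use the measured recovery directly.

I will calculate uptake as q = Σ(C₀ − C)ΔV/m, where C₀ and C are the feed and effluent concentrations, ΔV is each fraction's volume, and m is the sorbent mass. Dividing the iodate eluted per gram by q gives the recovery, and multiplying that by the total we expect to bind gives the forecast. The analysis of the solid already confirms the shortfall, so I will enter it as a real loss on each cartridge.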